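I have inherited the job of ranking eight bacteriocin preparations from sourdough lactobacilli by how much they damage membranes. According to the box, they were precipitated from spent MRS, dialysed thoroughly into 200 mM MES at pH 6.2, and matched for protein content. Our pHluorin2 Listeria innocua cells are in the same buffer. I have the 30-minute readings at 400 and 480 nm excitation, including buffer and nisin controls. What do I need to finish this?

My worry with raw sourdough culture broth would be acid plus lactate, which can wipe out the sensor's excitation peaks and make any ratio unreliable. But dialysis has removed the lactate and put these preparations at the assay pH, so the readings I have are enough.

I will take R = F400/F480 as usual, then calculate percent intact as 100×(R − Rnisin)/(Rbuffer − Rnisin). The lowest percentage ranks first for this sensor at this dose, and any preparations that match the fully permeabilized control will share first place.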